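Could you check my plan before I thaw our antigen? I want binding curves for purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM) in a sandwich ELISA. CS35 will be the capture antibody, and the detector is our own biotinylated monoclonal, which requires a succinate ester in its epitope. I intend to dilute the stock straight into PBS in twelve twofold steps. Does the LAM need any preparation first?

Diluting LAM straight from stock is standard, but it costs signal when CS35 is paired with A194-01. That sandwich needs about 8 to 10 times more native LAM to saturate than LAM deacylated in 0.25 N NaOH.

Your detector, however, requires a succinate ester. Base removes those esters, so the treatment would destroy the very thing your antibody binds. Native LAM is the right antigen for you. Thaw the stock, leave it untreated, and run your twelve dilutions in PBS as planned.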